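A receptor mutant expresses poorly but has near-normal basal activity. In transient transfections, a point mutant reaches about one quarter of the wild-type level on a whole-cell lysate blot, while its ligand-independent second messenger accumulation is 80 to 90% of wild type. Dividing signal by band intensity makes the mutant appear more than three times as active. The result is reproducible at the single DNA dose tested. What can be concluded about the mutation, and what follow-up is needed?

The mutant retains constitutive activity and gives less total receptor on the blot, but it has not been shown to be more active per receptor. Dividing by band intensity assumes that signal is proportional to expression. A small amount of a highly active receptor can nearly saturate the response even without ligand, so wild type at one quarter of its usual level could also give 80 to 90%. Lysate blots also count intracellular receptor, so the two surface levels may be much closer than they appear. A true activating mutation remains possible, since these often destabilize receptors.

The deciding experiment is a DNA titration of both constructs, using six to eight doses over about a 30-fold range and keeping total DNA constant with empty vector. Go lower if the signal has not clearly fallen, because a shared plateau can hide differences in activity. Measure basal signal and surface expression in parallel, by flow cytometry or intact-cell ELISA against an extracellular tag. Subtract the empty-vector background, keep samples within the standard curve, and plot signal against surface receptor across three independent transfections.

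If both constructs fall on one curve, the mutation mainly affects expression. If the mutant lies above wild type at matched expression, with a steeper initial slope, it has greater constitutive activity. Inverse agonist suppression would confirm receptor dependence, though the ligand can raise mutant expression during long incubations.

For a quick first look, reduce wild-type DNA until its expression matches the mutant's and compare the signals directly.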